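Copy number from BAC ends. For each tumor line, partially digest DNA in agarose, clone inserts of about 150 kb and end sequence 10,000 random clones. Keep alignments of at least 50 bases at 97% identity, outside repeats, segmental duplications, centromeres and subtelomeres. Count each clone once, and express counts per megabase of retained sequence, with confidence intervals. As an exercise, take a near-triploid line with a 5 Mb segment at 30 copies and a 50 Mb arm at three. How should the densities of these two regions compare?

Random clones sample DNA in proportion to its abundance, so you can work this out from each region's share of the genome. A near-triploid cell holds roughly 9,300 Mb. Your amplified segment contributes 5 × 30 = 150 Mb, and your arm contributes 50 × 3 = 150 Mb. Each should therefore yield about 160 of the 10,000 clones before filtering, or roughly 100 to 130 after failed reads and exclusions.

The main thing I would check is whether the two regions clone and map equally well. Partial digestion depends on restriction site spacing, some sequences are unstable in bacteria, and repeats lose reads. However, your filters remove the worst regions, and dividing by retained sequence corrects most of the mapping loss. The remaining cloning bias can be strong over a few hundred kilobases, but 5 Mb spans more than thirty insert lengths, so much of it averages out. An unusual base composition might shift the density by a few tens of percent, as a rough estimate. That could confuse a single-copy gain, but erasing this amplification would take a tenfold bias sustained across megabases, which is very unlikely.

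Rearrangement within the amplicon could also put a clone's two ends in distant places. That would matter if you required concordant pairs, since you would selectively discard amplicon clones. Your alignment criteria don't require that, and a consistent rule for assigning each clone once leaves little effect.

You should expect the amplified segment to show about ten times the density of the arm, with similar total counts in each. Before filtering, that is about 32 versus 3.2 clones per megabase, and sampling alone gives a rough 95% interval of 8 to 13 for the ratio. The arm will sit at the genome-wide baseline, because three copies is this line's norm, so the segment's copy number is ten times three, or 30.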